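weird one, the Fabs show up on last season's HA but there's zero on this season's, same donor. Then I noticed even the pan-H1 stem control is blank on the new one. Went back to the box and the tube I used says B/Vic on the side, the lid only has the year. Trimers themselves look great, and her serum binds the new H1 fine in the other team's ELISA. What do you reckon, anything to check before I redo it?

You almost certainly used influenza B HA. That explains the good trimers, the blank H1 stem control and the positive ELISA on real H1, so her Fabs are probably fine.

1. Check the tube's lot against the prep record and find the actual H1, ideally an aliquot of the other team's ELISA stock.
2. Test that with the stem control by ELISA, BLI or a quick stain grid before spending donor Fab. If it's blank too, run last season's HA alongside to check the control.
3. Repeat with your previous conditions. If only her Fabs fail then, check them by ELISA, since serum IgG can bind where Fabs fall off.

Put the strain on the lids, and see whether anyone else used that tube. Keep the dataset, relabelled as B/Vic.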